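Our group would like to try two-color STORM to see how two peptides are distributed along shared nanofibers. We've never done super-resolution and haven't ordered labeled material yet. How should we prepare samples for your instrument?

I don't have an instrument myself, so confirm lasers, filters and chamber format with your facility before ordering. For most STORM systems, I'd use Alexa Fluor 647 and CF568. If the microscope uses spectral demixing, Alexa Fluor 647 with CF680 is better because it largely avoids chromatic offset.

Order each peptide with each dye, four conjugates in all, so you can swap the colors. Dyes can change how peptide amphiphiles mix even when placed far from the β-sheet segment, though your peptides and dyes may be less sensitive. Get about 1 mg of each conjugate at 95% purity or better, with no free dye and a single label on a short spacer at the solvent-exposed end. Start at 1 mol% labeled peptide and compare 0.5 to 5%, since too little leaves false gaps and too much can alter assembly. Mix each conjugate with its parent while disassembled, then follow your normal protocol. Check against unlabeled fibers by TEM or AFM and circular dichroism (CD).

Use clean #1.5H glass-bottom chambers. Cationic fibers usually stick to bare glass, while anionic ones need poly-L-lysine. Dilute to roughly 10 to 50 µM just before deposition, adsorb for 5 to 10 minutes, and rinse gently with assembly buffer without letting them dry. Aim for isolated fibers, and add 100 nm multicolor beads for drift correction and channel alignment.

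A standard imaging buffer is 50 mM Tris at pH 8, 10 mM NaCl, 10% glucose, 0.5 mg/mL glucose oxidase, 40 µg/mL catalase and 10 to 100 mM cysteamine. Make it fresh, seal the chamber and replace it every hour or two as it acidifies. Test beforehand that your fibers survive it. Image in TIRF, far-red first, collecting about 20,000 frames per channel at 20 to 30 ms.

Bring single-color samples for crosstalk, separately assembled fibers mixed just before deposition, and one peptide carrying a mixture of both labels. That last control shows what random mixing looks like, which matters because repeated blinking mimics clusters. Analyze the two dye assignments separately, since averaging need not cancel label bias. If they disagree, judge mixing on unlabeled blends, using CD against the weighted sum of the pure signals together with each peptide's hydrogen/deuterium exchange by mass spectrometry.

Expect 20 to 30 nm resolution, enough to see domains along a fiber but usually not across it. Try one color first to settle the deposition conditions.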